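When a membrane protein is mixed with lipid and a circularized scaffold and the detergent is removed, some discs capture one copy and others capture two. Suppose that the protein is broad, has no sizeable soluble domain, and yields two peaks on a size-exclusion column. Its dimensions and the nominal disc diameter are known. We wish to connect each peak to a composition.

Calculate how much lipid each composition retains before assigning either peak. The column responds to hydrodynamic size, so ranking by protein content works only if extra protein enlarges the disc.

A belt of outer diameter D encloses a bilayer of diameter d ≈ D − 2 nm. Its perimeter is capped, so the enclosed area is at most A = πd²/4. If n proteins each cover P, including any pore, each leaflet retains A − nP. With two leaflets and a ≈ 0.6 nm² per lipid,

N = 2(A − nP)/a.

Every added copy therefore expels 2P/a lipids, which can outweigh a hollow protein. When the copies together span d or more, the belt must also become oval, reducing A and expelling still more.

If much of the lipid goes, provisionally assign two copies to the later peak. Because size depends on both belt and contents, that peak can even coincide with one-copy discs from a smaller scaffold.

This argument is geometric and has little direct testing. Confirm it by counting copies in cryo-EM class averages from each peak.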